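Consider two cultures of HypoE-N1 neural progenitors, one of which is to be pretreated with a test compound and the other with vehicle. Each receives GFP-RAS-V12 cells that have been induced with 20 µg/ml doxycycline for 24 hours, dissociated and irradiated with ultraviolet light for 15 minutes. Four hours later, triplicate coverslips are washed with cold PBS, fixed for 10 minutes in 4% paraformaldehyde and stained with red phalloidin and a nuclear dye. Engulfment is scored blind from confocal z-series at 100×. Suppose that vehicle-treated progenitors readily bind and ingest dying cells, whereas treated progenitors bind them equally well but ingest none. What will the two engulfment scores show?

The readout responds to the position of green material relative to the red actin outline of a progenitor. An ingested cell or fragment lies within that outline, with host cytoplasm or cortex around it, whereas a bound cell lies against its outer surface. The treated culture shows what happens with no ingestion at all: plenty of dying cells remain attached after washing, but none is enclosed.

The main way to obtain a false signal is for a dying cell above or beneath a progenitor to appear inside it. In a single projected image this could be serious, since binding is equal in the two cultures. Here, however, scoring uses confocal z-series at 100×. Axial resolution is roughly 0.5 to 1 µm, while a dying cell is several micrometres across, so successive planes show whether it sits outside the host. Tiny fragments on thin cell margins or targets in deep surface cups may be ambiguous. To erase the difference, though, bound cells would have to be misread about as often as they are really ingested in the vehicle culture, which is implausible with optical sectioning.

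Signal could also be hidden, because GFP can leak from dying cells and fades as phagosomes acidify and digest their contents. This may lower the vehicle count somewhat. Over only four hours, however, many targets will have been taken up recently, fixation removes the pH gradient, and the nuclear dye helps to reveal their condensed chromatin. Nearly all ingested material would have to vanish to conceal ready uptake.

The vehicle culture should therefore give a clearly positive engulfment score, and the treated culture a score at or near zero, with at most a few ambiguous events. Surface-bound dying cells will be visible in both, and the assay will correctly report a block in ingestion.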